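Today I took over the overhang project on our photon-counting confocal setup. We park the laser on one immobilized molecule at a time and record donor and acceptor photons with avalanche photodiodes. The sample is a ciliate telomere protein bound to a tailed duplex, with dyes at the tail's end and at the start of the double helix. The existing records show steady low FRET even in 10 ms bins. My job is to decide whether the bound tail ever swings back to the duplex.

Fast detectors help me catch short events, but they cannot help if the tip lands far from the acceptor. I need different viewing positions more than I need finer bins.

The numbers make this plausible. With E = 1/[1 + (r/R0)^6] and a Förster radius R0 around 5.4 nm, reducing the dye separation r from 5.8 to 3.8 nm lifts efficiency from about 0.4 to 0.9. A step of four or five base pairs moves a label about 1.5 nm and nearly halfway around the helix. The same swing could look trivial from one site and obvious from the next.

First, I will keep the donor where it is and run three acceptor sites under the same conditions: the junction, about four base pairs in, and about eight in. I cannot predict the winner, and going deeper could overshoot.

Second, each construct gets its own bare DNA measurement and bound baseline, so that I do not mistake a placement offset for motion.

Third, I will inspect hundreds of separate records, with bins no longer than 100 ms. That will be slow on this instrument, but many molecules may look steady even at a good site, and a pooled histogram would conceal rare spikes.

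Fourth, I will tabulate the dynamic fraction and compare distributions from the dynamic records. The widest reproducible range decides which construct I use for kinetics. The highest FRET suggests where the tip comes closest, only roughly, because dye orientation and environment vary.

Fifth, I will test whether the protein stays on during excursions. They should outlast washout and be unaffected by protein concentration, and competitor DNA should not displace the protein. Spikes exceeding folded bare DNA would argue against refolding, and I can label the protein if doubt remains.

The basis for this is one system in vitro, so I should not presume that my tail loops. Until the new constructs are measured, my report will say that no close approach between these labels was detected at 10 ms and that other sites are untested.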